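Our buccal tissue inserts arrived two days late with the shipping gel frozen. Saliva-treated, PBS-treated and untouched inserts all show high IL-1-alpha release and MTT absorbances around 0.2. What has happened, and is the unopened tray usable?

The tissues have most likely been killed by freezing in transit, and I wouldn't use the unopened tray for experiments, since it travelled in the same box. Ice ruptures cell membranes and releases the IL-1-alpha that keratinocytes store, which explains high release alongside low MTT. Healthy controls usually read around 1 or above, and the failure of your untouched inserts clears the saliva and PBS.

The two-day delay may have added to the damage, but would rarely cause such complete loss alone. Bad MTT reagent wouldn't explain the IL-1-alpha. A medium or incubator problem could produce both results, so check the medium's expiry and the incubator log before the next batch.

If you want confirmation, or the supplier asks for it:

- Put two or three inserts from the unopened tray into fresh, warm medium and let them recover overnight at 37 °C and 5% CO2.
- Run MTT without any treatment, typically at 1 mg/mL for three hours, then extract in isopropanol using the supplier's volumes. Include any healthy cultured cells to show that the reagent works.
- Compare the absorbance with the supplier's acceptance range. Low values with working reagent support shipping damage. Even a pass wouldn't persuade me to use them for cytokines, because surviving cells may respond abnormally.

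Ask for a replacement today, sending the lot number, delivery record, control readings and any photographs of the gel or temperature indicator. Request early-week delivery with protection against freezing, and check that the parcel wasn't put in a freezer at your end. Exclude this run's data and keep the spare inserts for handling practice.

When the replacements arrive, inspect the gel, equilibrate them promptly and run MTT on two before committing your samples. Include saliva without tissue in the cytokine assay too, since human saliva contains IL-1-alpha of its own.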